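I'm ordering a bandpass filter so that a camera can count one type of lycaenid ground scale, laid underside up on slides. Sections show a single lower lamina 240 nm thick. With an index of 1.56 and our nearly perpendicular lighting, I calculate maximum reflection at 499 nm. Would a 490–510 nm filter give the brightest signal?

Plan provisionally for a peak at 540–580 nm. Scale laminae often reflect 40–80 nm further into the red than their sections imply, behaving as if 20–25 nm thicker, so your filter could miss the maximum. Correcting for tilt or sputter coating will not account for this.

That range derives from nymphalids, and findings differ among laboratories. Before buying, pair sections with underside spectra at several thicknesses under your lighting. Fit the average wavelength difference, confirm it on fresh specimens, and center the filter at 499 nm plus that difference.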